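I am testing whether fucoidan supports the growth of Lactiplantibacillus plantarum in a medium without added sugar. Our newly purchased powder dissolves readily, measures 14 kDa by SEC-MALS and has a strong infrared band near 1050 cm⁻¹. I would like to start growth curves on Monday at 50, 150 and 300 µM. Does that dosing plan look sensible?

Confirm fucose and sulfate in this lot before dosing anything. A powder containing no fucoidan can give both your readings, and mannitol or glucose in its place could feed your bacteria, imitating a prebiotic effect.

Check your spectrum for sulfate at 1210–1260 cm⁻¹. Send untreated powder for sugar analysis after acid hydrolysis and for combustion sulfur analysis. Proceed if fucose is a major component by mass and both sulfate checks agree. Replace the lot if either constituent is missing. Meanwhile, call it "sold as fucoidan, identity unverified," and assign no molarity.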